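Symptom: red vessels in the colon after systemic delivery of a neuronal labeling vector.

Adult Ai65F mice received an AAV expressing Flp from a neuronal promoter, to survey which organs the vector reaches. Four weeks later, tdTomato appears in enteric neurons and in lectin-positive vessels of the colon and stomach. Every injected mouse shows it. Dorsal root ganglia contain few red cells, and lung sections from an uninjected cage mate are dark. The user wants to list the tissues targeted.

Likely cause: Ai65F has its own promoter and can make tdTomato in gut, bladder and tracheal vessels without Flp. The protein is real, so antibody staining and repetition across mice cannot tie it to your vector. A dark lung says nothing about the colon.

Remedy:

1. Collect every surveyed organ from uninjected Ai65F mice, matching reporter copy number, staining and exposure. Meanwhile, regard the vessels as probable background.
2. Compare neurons and vessels separately, since one may require Flp while its neighbor does not.
3. Remove labeling shared by both groups from the target list. To learn whether the vector also reaches those cells, use in situ hybridization for its transcript.
4. If uninjected vessels are clean, investigate vector-driven labeling. Evidence for this background is limited and its mechanism is unknown, so let your controls decide.

Related problem: Sparse ganglion labeling does not establish poor delivery. Cells making little Flp may stay dark, and detection can be good in one tissue but poor in another. Probe unlabeled neurons for vector transcript before calling them untargeted.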